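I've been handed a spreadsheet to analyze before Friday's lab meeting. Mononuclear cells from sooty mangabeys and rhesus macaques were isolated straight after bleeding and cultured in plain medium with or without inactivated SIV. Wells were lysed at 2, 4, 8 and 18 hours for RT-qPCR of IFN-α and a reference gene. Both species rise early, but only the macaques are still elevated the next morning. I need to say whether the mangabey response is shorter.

Could I be losing the mangabey signal artificially? That happens with intracellular staining when brefeldin A goes in well after hour two, because the brief burst has already been secreted. But these are transcript measurements, beginning at two hours, from promptly handled cells. Nothing depends on trapping protein, and the early window is covered. I'll do the ordinary calculation, dividing reference-normalized expression with virus by the matching unstimulated value, and plot each animal over time. I can take the earlier decline at face value, as shorter-lived IFN-α expression in these mangabey cultures.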